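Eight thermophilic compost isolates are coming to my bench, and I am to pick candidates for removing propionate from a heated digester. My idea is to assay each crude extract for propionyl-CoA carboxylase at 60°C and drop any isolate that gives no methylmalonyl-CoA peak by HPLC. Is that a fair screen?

I could discard active isolates. In one thermophile, Desulfurella acetivorans, hot extracts can show little thioester yet yield labeled free methylmalonate, possibly from hydrolysis or merely low activity. That's slender evidence, so here it's only a risk, but my readout would miss the acid.

I'll track 0.1 mM added methylmalonyl-CoA for ten minutes at 60°C, without propionyl-CoA, in each negative extract and in extract-free mix. If it mainly becomes succinyl-CoA or succinate, I'll follow those. Otherwise, poor recovery or sensitivity means trying [¹³C]bicarbonate and GC-MS for methylmalonate. I won't drop any isolate unchecked.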